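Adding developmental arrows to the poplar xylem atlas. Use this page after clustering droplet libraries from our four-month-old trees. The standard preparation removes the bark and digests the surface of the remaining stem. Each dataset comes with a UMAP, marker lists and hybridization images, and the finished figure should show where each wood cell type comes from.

1. Obtain laser-dissected ray, fiber and vessel transcriptomes, because direction depends on knowing the destinations.
2. Label clusters only when overall correlation and shared enriched genes favor the same reference. WOX4, PXY and PIN1 alone can pick out rays once initials have left with the bark.
3. Do not let staining near the cambium overrule a match, as rays reach there too.
4. Draw arrows into the matched clusters, since rays mistaken for progenitors reverse a lineage.
5. Recheck the marker-rich cluster's match in every dataset, because results across laboratories are inconsistent.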